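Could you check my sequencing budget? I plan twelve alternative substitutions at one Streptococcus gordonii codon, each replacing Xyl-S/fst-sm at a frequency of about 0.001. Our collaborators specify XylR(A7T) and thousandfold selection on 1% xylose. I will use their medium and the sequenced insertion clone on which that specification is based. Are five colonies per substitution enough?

Borrowing a selection figure can wreck a budget, since a toxin switch balanced for one host may fail in another. Two variants that match in S. mutans differ about a thousandfold in S. gordonii, where A7T works and A7S essentially doesn't. A transferred cassette therefore needs its allele confirmed and variants compared on site.

But you aren't transferring a cassette. The allele, strain and locus are exactly those behind the figure, so use it as it stands.

Half your colonies should be correct, and five gives better than a 95% chance for each substitution. Budget for sixty colonies, check marker loss, and sequence the ones that have lost it.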